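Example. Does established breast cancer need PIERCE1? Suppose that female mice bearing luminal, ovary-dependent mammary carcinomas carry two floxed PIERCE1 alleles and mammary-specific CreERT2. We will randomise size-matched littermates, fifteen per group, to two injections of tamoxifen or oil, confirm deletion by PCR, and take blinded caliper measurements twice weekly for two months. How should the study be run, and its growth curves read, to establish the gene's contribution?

Let's draw what differs between our arms. One loses PIERCE1, but it also receives tamoxifen, and these luminal, ovary-dependent tumours very probably grow through the oestrogen receptor. Our inducer is therefore a treatment for the cancer. Could two injections matter over two months? Cre-inducing doses are large, and tamoxifen and its active metabolites linger for days to weeks. Even a temporary arrest would shift the curve for the rest of the study, easily matching a plausible gene effect.

We also have Cre activation, which can damage DNA, and incomplete deletion, which lets undeleted cells take over. Both are probably smaller problems, but an early positive PCR excludes neither.

As planned, we should expect slower growth with tamoxifen even if PIERCE1 does nothing. We should instead compare floxed CreERT2 mice with PIERCE1 wild-type CreERT2 mice, size-matched and given identical tamoxifen, keeping oil arms of both genotypes to measure the effect of induction itself. We then quantify deletion in tumours early and at the endpoint. The gene's contribution is any extra slowing in the floxed mice over the tamoxifen-treated controls, most convincingly once those controls resume growing. Matching curves despite sustained deletion would argue that PIERCE1 is dispensable.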